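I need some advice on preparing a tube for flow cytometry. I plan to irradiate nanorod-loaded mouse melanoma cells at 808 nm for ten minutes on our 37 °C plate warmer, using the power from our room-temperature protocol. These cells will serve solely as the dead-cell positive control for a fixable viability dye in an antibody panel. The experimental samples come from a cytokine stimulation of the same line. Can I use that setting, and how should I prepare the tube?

Yes, use your existing setting. Moving a bench power to 37 °C matters when you want to attribute killing to the particles, because some mouse melanoma cultures are harmed by the laser alone when warm, at powers they tolerate at room temperature. Your irradiated cells only have to be dead and stain brightly. Whether the nanorods or the beam killed them has no bearing on the cytokine experiment, so a particle-free power series would add nothing.

1. Seed enough spare wells to supply the control, allowing for losses during washing. Use a separate plate from the experimental samples.
2. Load the cells with nanorods, wash them, and irradiate for ten minutes on the warmer as planned. Keep some untreated cells as a source of live cells.
3. Return the plate to the incubator for the interval your protocol normally allows for death. The dye reports damaged membranes, which may take time to develop.
4. Collect the medium as well as the attached cells. Many dead cells float, and aspirating the medium would discard them.
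5. Confirm death in a small aliquot with trypan blue. If few cells take it up, allow longer or prepare more with a stronger exposure. If you find mostly fragments, harvest the next batch earlier.
6. Mix the dead cells with roughly equal numbers of live cells, and set some of the mixture aside unstained.
7. Wash the rest into protein-free PBS and stain according to the dye's instructions. Then wash and fix it exactly as you will the samples.
8. Acquire both tubes with a scatter gate wide enough to include dead cells. Check that the bright population is on scale and clearly separated from the dim one.

Once you see those two populations, use the tube as your positive control and proceed with the panel.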